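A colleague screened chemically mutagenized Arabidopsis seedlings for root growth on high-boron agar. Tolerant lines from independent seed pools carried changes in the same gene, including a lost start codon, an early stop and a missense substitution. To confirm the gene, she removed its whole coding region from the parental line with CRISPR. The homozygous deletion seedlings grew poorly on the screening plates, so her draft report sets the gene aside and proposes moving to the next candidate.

**Review.** The gene should stay on the list, because none of the recovered mutations has been tested. The deletion answers what happens when the gene is absent. Alleles that look like nulls may keep or alter some function, and complete removal can have the opposite effect under selection. Agreement on a related stress or a boron-responsive reporter would not rule this out.

Use base or prime editing to recreate the exact start loss and missense change at the native locus of the unmutagenized parent. Grow homozygous edited seedlings beside the parent, original mutants and deletion, on both the screening agar and normal agar. If an edited line matches its original mutant, that allele is sufficient, however badly the deletion grows.

Also backcross each mutant and check whether tolerance segregates with the allele. If the edits fall short, that cross can locate other contributors. Recessive inheritance would not prove complete loss.

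The evidence for such reversals is narrow and comes from yeast, so this gene could still be innocent. The edited lines will decide.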